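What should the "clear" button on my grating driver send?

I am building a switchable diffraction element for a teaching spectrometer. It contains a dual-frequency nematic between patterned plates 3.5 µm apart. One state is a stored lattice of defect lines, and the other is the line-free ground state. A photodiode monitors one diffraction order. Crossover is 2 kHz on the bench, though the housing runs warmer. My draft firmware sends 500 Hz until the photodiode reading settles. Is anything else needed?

**Best answer:** A reading taken under voltage mostly reports bulk orientation, and the bulk can stand upright while enough of the lattice survives to regrow. Your photodiode could therefore settle during a failed erase. Extra amplitude does not dependably fix this.

Have the button send a descending frequency ramp first. Close to crossover, the director fluctuates strongly, which disrupts the lines.

Measure crossover inside the warm housing, because it rises with temperature. If it stays around 2 to 3 kHz, try ramping from 7 kHz to 1 kHz at a constant 8 Vrms, taking tens of seconds. Then apply your 500 Hz until the element is mostly vertically aligned with no lines left, and cut the output. Avoid excess voltage or frequency, since dielectric heating moves the crossover.

Support for this sequence is qualitative, so set the timings under a microscope. Write and clear repeatedly, examining the unpowered element with the polarizers removed as well. An occasional domain boundary is acceptable. Surviving islands of lattice call for a slower ramp or slightly more voltage.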